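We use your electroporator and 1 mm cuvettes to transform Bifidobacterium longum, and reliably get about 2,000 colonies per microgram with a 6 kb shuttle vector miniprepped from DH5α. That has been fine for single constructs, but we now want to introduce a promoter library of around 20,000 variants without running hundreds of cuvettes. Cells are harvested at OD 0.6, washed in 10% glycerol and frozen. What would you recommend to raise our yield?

Your biggest gain will probably come from evading restriction. Tenfold coverage means 200,000 transformants, so a tenfold to twentyfold improvement would bring you down to five to ten cuvettes at 1 µg each.

First, reisolate the vector from a transformant of your own strain, using lysozyme, and compare equal plasmid amounts against DH5α and dam⁻/dcm⁻ preps. Removing DH5α's methylation may be enough, as some strains cut methylated DNA. A large jump with the reisolated vector also points to restriction. In that case, identify your strain's motifs through REBASE or methylome sequencing, then remove them from the backbone or propagate the library in E. coli expressing the matching methyltransferases. A restriction-deficient derivative of your strain with intact methylation also makes a good donor. Don't substitute another B. longum without testing it, since mismatched methylation can be worse than none.

Alongside that, work on the cells and pulse:

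- Use fresh cells, harvested at OD 0.4 and washed in cold 0.5 M sucrose with 1 mM ammonium citrate, pH 6.
- Compare 1.25, 1.5 and 1.8 kV at 25 µF and 200 Ω.
- Titrate desalted DNA from 0.5 to 5 µg, scoring colonies per cuvette.
- Recover immediately in warm, prereduced medium for two to three hours.

If yields stay low, pool 2 mm cuvettes holding more cells, or run the screen in a more transformable strain such as B. longum 105-A. Build the library in a cloning strain first, keep tenfold coverage through any intermediate host, and sequence the pool before and after transfer, because promoters containing restriction sites can drop out.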